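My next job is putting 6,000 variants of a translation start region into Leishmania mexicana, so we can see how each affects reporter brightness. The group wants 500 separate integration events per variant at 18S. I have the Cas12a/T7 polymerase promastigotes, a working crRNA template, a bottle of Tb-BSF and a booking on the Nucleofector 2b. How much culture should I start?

Three million integrants would take hundreds of routine Tb-BSF pulses, even with Cas12a cutting. Pairing the cut with Lonza's Basic Parasite Nucleofector kit should improve efficiency some twentyfold, to around 1%. Three densely loaded cuvettes would then do, so I'll grow 60 mL to 5×10⁶/mL, plus extra for a pilot.

Each kit cuvette gets 10⁸ cells in 100 µL of kit reagent, 10 µg each of linearized donor and crRNA template in a combined 20 µL, and one X-001 pulse. That rate has little independent confirmation, so I'll check it by limiting dilution first.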